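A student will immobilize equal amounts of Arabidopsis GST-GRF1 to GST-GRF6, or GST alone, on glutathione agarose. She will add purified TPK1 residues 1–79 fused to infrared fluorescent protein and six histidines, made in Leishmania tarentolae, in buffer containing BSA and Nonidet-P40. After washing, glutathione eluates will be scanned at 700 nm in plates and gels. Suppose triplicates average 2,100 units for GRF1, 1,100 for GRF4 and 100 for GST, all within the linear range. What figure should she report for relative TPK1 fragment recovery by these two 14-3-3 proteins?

Let's follow a TPK1 fragment from its production to the scanner. A 14-3-3 protein generally recognizes a phosphorylated motif, so we first ask whether the fragment arrives in that state. Leishmania is a eukaryotic host with kinases that can supply the phosphate, and after purification there should be little phosphatase around to remove it during incubation. Phosphorylation may be incomplete, but both GRFs sample the same preparation, and signals 11 and 21 times the control tell us that plenty of it can bind.

Next our fragment meets agarose and GST while carrying a bulky fluorescent protein. Could it simply stick and be carried into the eluate? BSA and Nonidet-P40 discourage that, and the GST-only sample measures what remains with the same beads, tag and prey. It gives 100 units, so this background would have to be about eleven times larger to explain even GRF4. That control doesn't strictly exclude the fluorescent tag binding the GRFs themselves, but we have little reason to expect strong, isoform-selective binding to the tag when TPK1 offers a recognized 14-3-3 site.

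During the washes, some bound fragment lets go, perhaps faster from one GRF than from the other. That would matter if we were claiming an affinity ratio, but surviving the washes is part of what recovery means. Glutathione then releases the GST fusion with its remaining cargo, which fluoresces whether or not the pair stays together. The readings are linear, and the gel lets us see that the signal belongs to the intact fusion.

So we subtract the GST background, leaving 2,000 units for GRF1 and 1,000 for GRF4. She should report that GRF1 recovered 2.0 times as much TPK1 fragment as GRF4 under these conditions, or equivalently that GRF4 recovered 50% as much as GRF1.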